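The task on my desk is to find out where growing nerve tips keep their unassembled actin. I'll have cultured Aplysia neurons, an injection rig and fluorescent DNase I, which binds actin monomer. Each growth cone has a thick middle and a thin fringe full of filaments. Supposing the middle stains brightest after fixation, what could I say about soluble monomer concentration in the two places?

I could say very little, because brightness mostly tracks thickness. I'll inject fixable 10 kD fluorescent dextran and divide by its signal.

That still counts every bound probe as soluble monomer. DNase I also binds filament pointed ends, so my instinct is to distrust the fringe. Yet in cultured Aplysia cones, most fringe staining disappears when living cells are extracted with detergent, while the middle keeps a larger share. What stays behind therefore doesn't explain peripheral enrichment.

I need sister coverslips, one fixed first and one extracted alive for 3–5 minutes with 1% Triton X-100 in an osmotically matched, filament-stabilizing buffer, then fixed. After identical staining, imaging and background subtraction, I'll divide the extracted mean by the fixed-first mean for each region.

If those fractions are substantial and unequal, I'll report them and examine longer extractions and overlap with a detergent-resistant mitochondrial marker. Immediate subtraction is out, since the middle might be retaining real monomer. If they are small or alike, I'll use the dextran ratio as it stands.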